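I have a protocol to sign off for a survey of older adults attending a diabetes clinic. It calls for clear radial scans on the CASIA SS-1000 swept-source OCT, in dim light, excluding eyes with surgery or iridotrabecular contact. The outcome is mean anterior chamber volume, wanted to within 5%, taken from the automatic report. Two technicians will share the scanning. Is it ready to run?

An absolute volume from machine-drawn borders makes me pause, since software can repeatedly miss the faint parts of a structure. On these scans it tends to trim the iris root and pupil margin, probably because of pigment and low contrast against the lens. That takes about 3-3.5 µL, or 7-10%, off the iris.

For such errors to hurt, though, they must be an appreciable fraction of the thing being reported. Our outcome is the chamber. With this instrument and this sort of patient, its automatic volume runs only about 1% high, comfortably inside our 5% allowance.

I'll sign the protocol as written. The technicians can export the automatic chamber volumes, and we'll calculate the mean directly from them, without adding a tracing stage.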